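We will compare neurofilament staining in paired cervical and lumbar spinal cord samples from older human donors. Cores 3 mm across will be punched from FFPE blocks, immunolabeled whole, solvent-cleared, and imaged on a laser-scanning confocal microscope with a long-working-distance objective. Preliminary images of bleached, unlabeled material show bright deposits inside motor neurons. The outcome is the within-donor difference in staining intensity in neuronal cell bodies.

Pigment fluorescence, once suppressed by copper, stays low for weeks, while antibody signal already present in a block is suppressed with it. Both effects occur in the specimen, so they apply equally under confocal optics. A conventional post-staining quench would therefore reduce the very intensity we intend to compare.

All cores will receive copper before immunolabeling. Bleached, washed cores will be rocked in darkness for three hours at room temperature in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. Two hour-long PBS washes and one overnight wash will follow. Any core quenched after labeling will be excluded, since no reliable correction factor exists.

Support for this sequence is qualitative and inconsistent across laboratories. We will first validate it on matched spare cores, crossing copper pretreatment with the presence or absence of primary antibody. With laser power, gain, and pinhole fixed, we will report background and background-subtracted signal separately at superficial and central depths. Acceptance requires reduced pigment with preserved labeling. We will then analyze cervical minus lumbar intensity, with donor as the unit.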